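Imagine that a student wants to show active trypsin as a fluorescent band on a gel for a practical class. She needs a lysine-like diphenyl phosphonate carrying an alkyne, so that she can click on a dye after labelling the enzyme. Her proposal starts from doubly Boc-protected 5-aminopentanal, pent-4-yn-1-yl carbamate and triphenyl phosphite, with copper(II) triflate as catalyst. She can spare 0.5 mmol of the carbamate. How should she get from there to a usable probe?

**1. Which choice most affects how much probe she gets?**

The mask on the side-chain nitrogen matters most. Her double-Boc aldehyde would convert no more than 5% of the carbamate into product, or 0.025 mmol. She should substitute 5-azidopentanal, which gives about 60–70%, or roughly 0.30–0.35 mmol, even with an alkyne in the carbamate.

**2. How does she carry out the condensation?**

She stirs 5-azidopentanal with the carbamate, phosphite and catalytic copper(II) triflate in dichloromethane at room temperature for 16 hours. Any inorganic azide from its preparation must be washed out before dichloromethane, acid or copper is used. The explosion risk calls for a small batch, a shield and no distillation.

**3. What must happen before she labels trypsin?**

The azide must become the amine that trypsin recognises. A workable method is 72 hours with polymer-supported triphenylphosphine in THF at room temperature, with water to cleave the iminophosphorane and filtration to remove the resin. She should try a little first, confirming that both phenyl esters and the alkyne remain. She then reduces the rest, labels the enzyme and attaches the dye.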